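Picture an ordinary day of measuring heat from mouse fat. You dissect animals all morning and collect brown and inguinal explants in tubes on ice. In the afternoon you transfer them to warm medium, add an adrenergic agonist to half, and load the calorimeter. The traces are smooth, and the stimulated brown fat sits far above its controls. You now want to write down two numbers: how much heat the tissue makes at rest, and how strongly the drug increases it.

Write them down now, and your baseline will probably be too low and your fold stimulation too high. Hours on ice depress resting heat in both depots. Brown fat can lose something like half, even in a mitochondrial preservation buffer, and warming it during equilibration does not repair the loss. Yet isoproterenol still drives it to about the usual level. You are dividing a normal number by a shrunken one, so the compromised tissue looks especially responsive.

What should you do instead? Before the first dissection, warm high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C. Drop each explant in as you cut it, maintain that temperature, and load within six hours. You may fear that warm tissue will run down, but over that period its basal output stays close to fresh.

The evidence is modest, so check it yourselves. Include tissue dissected just before loading, and calculate held over fresh basal heat per gram for each depot, with a confidence interval. And please do not compromise on room temperature, which remains untested.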